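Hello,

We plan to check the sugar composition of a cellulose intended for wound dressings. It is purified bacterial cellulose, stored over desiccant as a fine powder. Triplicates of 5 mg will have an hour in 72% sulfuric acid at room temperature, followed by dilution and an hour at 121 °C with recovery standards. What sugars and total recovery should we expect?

Hello,

With any fixed soak of an insoluble solid, I ask whether the liquid can get all the way through in time. If it cannot, the interior escapes measurement. That is probably why some coarse, agglomerated microcrystalline celluloses leave residue and give low glucan after an hour. Those call for ball-milling and a four-hour swell.

Yours, however, is finely powdered bacterial cellulose. It lacks those large, dense agglomerates and is a material for which the customary hour works.

Expect essentially only glucose, accounting for close to the whole dry mass. Wet each portion fully with 50 µL of acid, leave it for your planned hour, add 1.45 mL of water and autoclave. Correct for the standards' recovery, and multiply glucose by 0.90 to obtain glucan.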